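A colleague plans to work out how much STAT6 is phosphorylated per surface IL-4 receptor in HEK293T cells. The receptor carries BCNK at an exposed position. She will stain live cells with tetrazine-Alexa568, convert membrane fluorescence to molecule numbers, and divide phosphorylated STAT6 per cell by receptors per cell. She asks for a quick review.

Your denominator needs correcting. At one IL-4 receptor site in these cells, labeling slows sharply after 1-2 minutes, reaching about a fifth (1.6 µM, five minutes, on ice). That would inflate signaling per receptor fivefold. Extra time, warmth or dye brings diminishing returns, and higher doses can harm cells.

Labs disagree on this, so check your construct. Add cytoplasmic eGFP, measure both fluorophores' molecular brightness by fluorescence correlation spectroscopy using BCNK-reacted dye, and convert membrane signals to numbers. The labeled fraction is dye/(eGFP/0.8), allowing for dark eGFP. Divide receptor counts by it before computing your ratio.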